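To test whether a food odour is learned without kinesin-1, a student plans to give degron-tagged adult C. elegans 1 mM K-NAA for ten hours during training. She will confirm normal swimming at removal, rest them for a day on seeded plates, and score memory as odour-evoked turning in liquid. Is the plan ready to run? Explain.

Model answer: The plan uses a check made at one time to certify a downstream function at another. Such functions can outlive the protein that supports them, possibly on stored cargo, and the protein can remain depleted after the drug has gone.

Here the swimming check precedes the failure. Adult swimming declines at about fourteen hours, and kinesin-1 is only partly restored a day after this pulse. The worms will pass at removal, yet swim badly at testing, so a motor defect could be mistaken for failed learning.

The plan is therefore not ready. Each behaviour has its own lag, and swimming can collapse during washout even as crawling returns. She should map swimming, crawling and untrained odour responses over 1 to 24 hours of continuous auxin in age-matched adults. She should then measure these and kinesin-1 at removal, 24 and 48 hours, and choose a memory test whose movements are intact on the day.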